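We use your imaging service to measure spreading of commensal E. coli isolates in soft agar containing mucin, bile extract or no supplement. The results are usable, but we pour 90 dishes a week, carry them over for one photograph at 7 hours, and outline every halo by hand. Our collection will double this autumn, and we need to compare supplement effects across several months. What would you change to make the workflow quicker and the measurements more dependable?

I'd move to several isolates per plate, timed imaging and automatic measurement, with a reference strain on every plate. Start with the measurement, because you can test it on photographs you already have.

A Fiji macro or CellProfiler pipeline can subtract background, find each halo and export its equivalent diameter with an outline for checking. Validate it against about 50 hand-traced halos from all three media, since cloudy mucin and coloured bile can shift the apparent edge. Fix the exposure, camera height and oblique lighting, and include a scale and plate ID. You then only correct merged or irregular halos.

Next, try six to eight inoculation points per rectangular plate, with one supplement per plate. Even allowing for the reference, 180 assays would fit on about 26 to 36 plates. Space the points further apart than your largest halo diameter and check a few isolates against single dishes, because neighbours compete for nutrients. Six-well plates are better if neighbours interfere, provided halos stay below about 25 mm. Keep dishes for the fastest isolates.

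If plates can incubate at the imager, photograph them every 30 minutes and fit radius against time over the linear stretch. That separates spreading rate from lag and avoids carrying soft agar mid-run. Otherwise, use a nearby incubator and image briefly at 4, 5.5 and 7 hours. If only one photograph is possible, stagger inoculation so every plate is the same age.

For comparisons across months, reserve single lots of agar, mucin and bile extract, and fix the volume, setting time and temperature. Start from frozen stocks, since passaging can change motility. Test each isolate in all three media together on three separate days, and analyse supplement/control ratios with day as a block. Chart the reference strain to catch drift.

Bile salts can weaken soft agar, which could inflate the bile ratios. Your extract may not, so check once per lot whether identical small beads sink further than in plain plates. If they do, add agar to match firmness, and film a few isolates in broth with and without bile before attributing changes to swimming.

Before autumn, run both workflows side by side for two weeks on about ten isolates, so you know how the old results relate to the new.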